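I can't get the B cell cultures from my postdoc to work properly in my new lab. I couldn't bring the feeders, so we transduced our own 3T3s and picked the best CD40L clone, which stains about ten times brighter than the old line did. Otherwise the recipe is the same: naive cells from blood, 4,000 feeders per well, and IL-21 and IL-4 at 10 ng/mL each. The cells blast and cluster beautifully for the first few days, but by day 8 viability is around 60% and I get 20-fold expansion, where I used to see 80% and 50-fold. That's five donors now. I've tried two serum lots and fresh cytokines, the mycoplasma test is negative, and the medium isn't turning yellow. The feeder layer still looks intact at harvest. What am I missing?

You're probably giving them too much CD40L for a recipe containing IL-4. Alongside IL-21, IL-4 can reduce survival and yield, and high CD40L per feeder worsens this. If you only need cell numbers, omit IL-4 and your clone may be fine. For IgE, use plentiful dimmer feeders and give IL-4 only at seeding, titrating from 0.1 ng/mL.

Feeder lines differ, so compare your clone with a dimmer one or two, with and without IL-4. Try 1,000, 2,000 and 4,000 feeders per well, topping up to 4,000 with growth-arrested parental 3T3s, though dilution doesn't reduce the signal at each contact and can cost yield. Count live B cells on days 4, 6 and 8, and stain CD27 and CD38 for early differentiation. If dimmer clones help, bank one. If you kept none, sort low expressers from the transduced pool.

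Should neither CD40L nor IL-4 make a difference, suspect the 3T3 background or incomplete growth arrest, and check whether feeder-only wells keep multiplying. Meanwhile, seed extra wells and harvest around day 6.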